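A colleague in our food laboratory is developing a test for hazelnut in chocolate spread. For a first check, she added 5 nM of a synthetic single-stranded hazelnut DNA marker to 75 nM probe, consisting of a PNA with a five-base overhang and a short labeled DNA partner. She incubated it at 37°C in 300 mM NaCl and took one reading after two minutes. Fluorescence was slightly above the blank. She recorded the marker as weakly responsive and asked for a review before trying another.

The five-base toehold sits on PNA, which makes a two-minute reading far too early to judge this marker. Such timing suits all-DNA probes. Displacing DNA from PNA is much slower, improving steadily through ten toehold bases and even there only nearing 10⁵ M⁻¹s⁻¹. She should keep the marker and rebuild the probe with ten. At R = 75 nM, t90 ≈ 2.3/(kR) predicts 90% signal in about five minutes at best, or 17 minutes at 3 × 10⁴ M⁻¹s⁻¹. Since her sequence may differ, she should follow it for an hour and verify the endpoint separately.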